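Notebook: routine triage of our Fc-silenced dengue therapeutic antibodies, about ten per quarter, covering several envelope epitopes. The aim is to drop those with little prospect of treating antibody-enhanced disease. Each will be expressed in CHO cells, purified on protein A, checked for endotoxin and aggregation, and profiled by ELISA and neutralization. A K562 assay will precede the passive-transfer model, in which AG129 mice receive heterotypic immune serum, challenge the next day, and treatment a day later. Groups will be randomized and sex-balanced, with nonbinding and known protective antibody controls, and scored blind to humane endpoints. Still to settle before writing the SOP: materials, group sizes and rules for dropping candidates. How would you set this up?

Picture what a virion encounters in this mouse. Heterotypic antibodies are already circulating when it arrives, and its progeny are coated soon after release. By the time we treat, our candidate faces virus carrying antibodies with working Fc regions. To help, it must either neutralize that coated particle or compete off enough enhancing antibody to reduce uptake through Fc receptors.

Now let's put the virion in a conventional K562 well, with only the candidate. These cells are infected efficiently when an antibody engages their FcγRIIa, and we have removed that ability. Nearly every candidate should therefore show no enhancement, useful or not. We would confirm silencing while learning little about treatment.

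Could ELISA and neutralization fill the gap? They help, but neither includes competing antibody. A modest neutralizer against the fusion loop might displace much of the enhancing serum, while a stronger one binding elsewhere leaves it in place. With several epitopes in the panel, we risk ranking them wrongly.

So we need serum in the well, and we need to ask whether the coat it puts on our virion resembles the coat in a patient. We haven't said which species supplies it. Mice and humans favor different dengue epitopes, so a candidate unable to overcome mouse antibodies might still overcome human ones. If we used mouse serum throughout, cells and animals could agree neatly and both reject a useful treatment. A monoclonal enhancer would narrow the contest further. The size of this risk is uncertain, but our protective control cannot expose it, since it shows only that one antibody can win.

I would use heterotypic convalescent human sera from at least two donors, kept separate because people differ too, and pilot each for its enhancing dose. We run K562 as a suppression assay with those sera for ranking, then test roughly eight mice per candidate per serum. We drop only candidates that give no survival benefit with any of the human sera while both controls behave. Failure against mouse serum alone never eliminates one.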